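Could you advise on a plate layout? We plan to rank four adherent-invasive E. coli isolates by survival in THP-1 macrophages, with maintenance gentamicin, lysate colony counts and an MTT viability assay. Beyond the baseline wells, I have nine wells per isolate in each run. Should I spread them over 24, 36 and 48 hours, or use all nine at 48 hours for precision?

Either layout measures what stays inside the cells while losses continue unobserved. If samples lose material at different rates, replication just makes a biased answer more precise. T cells with rapid mitochondrial turnover, for instance, seem to make less protein because they dispose of the labelled material before it is read.

Your unobserved loss is live bacteria escaping into gentamicin. An isolate that does this frequently will look well cleared, and MTT can remain normal meanwhile.

Take the three harvests, and measure release at each, since one late sample would miss earlier escape. Two hours beforehand, wash twice, plate the last wash, and switch to antibiotic-free medium. Then plate the complete supernatant and that well's lysate, and report the fraction released next to retention. High release rules out calling an isolate a poor survivor from this assay. First, though, follow each isolate in macrophage-free supernatant by timed colony counts, as optical density is too insensitive. If numbers climb within two hours, use a shorter window.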